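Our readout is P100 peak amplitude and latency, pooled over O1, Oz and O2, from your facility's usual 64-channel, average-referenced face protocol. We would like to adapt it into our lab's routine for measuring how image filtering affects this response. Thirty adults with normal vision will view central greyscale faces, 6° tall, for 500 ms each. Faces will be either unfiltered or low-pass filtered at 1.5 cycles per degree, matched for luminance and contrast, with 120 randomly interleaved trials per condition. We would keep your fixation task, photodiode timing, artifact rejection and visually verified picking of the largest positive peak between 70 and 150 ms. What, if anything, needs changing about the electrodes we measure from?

The electrodes need to capture the P100 comparably for both kinds of face, so the first concern is whether filtering could move or weaken the response enough for this pool to miss it. A cutoff of 1.5 cycles per degree leaves about nine cycles per face height, retaining the coarse structure that carries most of a face's contrast energy. With luminance and contrast matched, both conditions should evoke a clear occipital P100. Both are also central and equal in size, so there is little reason to expect a large displacement.

A subtler difference is that fine detail contributes to the early negativity near Oz, which overlaps the rising P100. Removing that detail could alter the measured peak and the balance between midline and lateral activity. This would matter if you wanted to isolate one cortical generator. Your aim, however, is to measure how filtering affects the occipital scalp response, and such changes are part of that effect. Moving to PO7 and PO8 would redefine the readout while increasing its exposure to the onset of the N170.

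Peak picking could also favour one condition, since noise inflates maxima and a delayed peak can escape the window. Here, 120 trials per condition pooled over three sites should give well-defined peaks, and a shift of even 10 to 20 ms would leave a typical P100 within 70 to 150 ms. Visual verification covers maxima at the boundaries. Random interleaving spreads changes in alertness and electrode contact across conditions, and both share the same reference montage and photodiode timing.

None of these concerns gives a reason to change the electrodes. Keep the O1, Oz and O2 pool for both conditions and run the protocol as planned.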